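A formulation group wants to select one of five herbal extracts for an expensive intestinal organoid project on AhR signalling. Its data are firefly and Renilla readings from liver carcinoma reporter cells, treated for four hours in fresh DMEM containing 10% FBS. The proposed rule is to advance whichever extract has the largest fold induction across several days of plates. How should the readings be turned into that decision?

Start with a simplified additive model. Let B be the cells' basal signal, M the contribution from the exposure fluid, and S the extract's contribution. Then:

Fold induction = (B + M + S)/(B + M) = 1 + S/(B + M).

In DMEM, even protected from light, M can be hundreds of times B. An extract adding ten times B would then score about 1.05 or less, although it would score 11 without M. FBS cuts the background by anything from roughly a third to nearly the whole, unpredictably. Across days, the proposed rule may therefore reward whichever extract met the quietest medium. Subtraction cannot recover responses lost to saturation, so M must be reduced physically.

1. Plate cells in normal medium one day beforehand.
2. Dilute extracts in warm calcium- and magnesium-free phosphate-buffered saline (PBS), using a pilot series to choose non-toxic doses below saturation. Equalize solvents.
3. Assign at least three wells each to extracts, vehicle and a known agonist, both with and without 10 µM CH-223191. Inhibition supports AhR dependence, although partial inhibition does not exclude it.
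4. Withdraw the medium, rinse gently with PBS, and add 100 µL per well of a 96-well plate.
5. Incubate for four hours at 37°C, confirm attachment, aspirate carefully and lyse.
6. Calculate R = firefly/Renilla, then divide by the mean vehicle R in that fluid.

S also depends on the fluid, enough to invert a ranking. Repeat the leading comparisons in pure adult human serum, where M is small, and favour an extract that performs well in both. Confirm it by CYP1A1 mRNA, using serum for protein measurements or longer exposures.

These magnitudes rest on limited carcinoma-cell evidence. Check M by comparing vehicle in all three fluids, with and without antagonist, over several days. Activity in organoids still needs its own test.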